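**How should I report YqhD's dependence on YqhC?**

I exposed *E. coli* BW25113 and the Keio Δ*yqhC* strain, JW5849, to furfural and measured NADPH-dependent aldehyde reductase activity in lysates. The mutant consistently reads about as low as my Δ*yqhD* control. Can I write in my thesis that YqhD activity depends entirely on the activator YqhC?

**Best answer:** No. JW5849 also lacks the beginning of the neighboring *yqhD* gene, so it would read low whether or not YqhC mattered. You can confirm this by finding the construction primers' homology arms in the BW25113 genome and viewing the interval between them against the current annotation. Report your result as a combined disruption. Flipping out the cassette won't restore the missing DNA, so make a smaller deletion within *yqhC* that spares *yqhD* and the intergenic region. Sequence its junctions, then repeat your assay with the same controls.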